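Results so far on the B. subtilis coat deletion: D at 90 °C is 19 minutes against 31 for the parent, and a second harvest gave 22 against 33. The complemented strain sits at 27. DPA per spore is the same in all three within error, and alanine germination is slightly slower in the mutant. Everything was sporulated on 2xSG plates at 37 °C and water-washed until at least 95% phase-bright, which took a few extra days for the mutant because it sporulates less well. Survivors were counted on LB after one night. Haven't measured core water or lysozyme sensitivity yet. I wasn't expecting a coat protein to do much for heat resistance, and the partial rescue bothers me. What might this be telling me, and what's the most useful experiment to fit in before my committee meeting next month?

You may have a modest, real defect in spore maturation, but rule out the mutant's extra washing first. The rescue worries me less, since 27 against 31 to 33 could be variation between crops.

I'd check these explanations, in order:

1. The preparations may differ in purity. Plate-grown spores lose wet heat resistance as they get cleaner, with no change in DPA or core water, and 95% phase-bright doesn't establish equal cleanliness. Longer washing may also have altered fragile spores or selected a subpopulation.
2. The core may be wetter. Normal DPA doesn't exclude that, and poor sporulation suggests the deletion affects development beyond the coat.
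3. Heated mutant spores may recover slowly, so overnight counts exaggerate killing. Recount at 48 and 72 hours.

The most useful experiment is a matched repeat with three independent crops of all three strains, harvested together and washed for equally long. Put them all through Histodenz and check for debris, since equal washing alone may leave a poor sporulator dirtier. Take five or six time points at 90 °C, include the later counts, and compare D values (or times to a three-log kill if the curves bend) with each crop as one replicate. That should fit in two to three weeks.

If the gap closes, it was purity, handling or recovery. If it persists, measure core wet density on those same crops, decoating all strains first because coat permeability affects the gradient reading. Spend an afternoon on lysozyme sensitivity with intact spores either way.

Also check whether complementation restores sporulation efficiency. If both rescues remain partial, suspect expression from the ectopic copy or polarity on a neighbouring gene, and plan a markerless deletion or native-locus repair.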